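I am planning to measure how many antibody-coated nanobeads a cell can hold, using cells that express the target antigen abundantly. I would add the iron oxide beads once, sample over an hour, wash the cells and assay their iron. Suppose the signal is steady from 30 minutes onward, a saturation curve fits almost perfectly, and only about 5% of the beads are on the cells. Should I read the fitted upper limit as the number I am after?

Your whole curve would come from one addition of beads at one dose, so it cannot show whether the upper limit depends on dose. If it does, it is not capacity.

With 150 nm HMX beads on human T cells and monocytes, one incubation can flatten at a third to a half of the attainable load while about 95% of the beads remain free. Perhaps a minority of good binders runs out, or perhaps crowding slows binding to a crawl. For your system this is a risk to test, and the gap could be a different size.

1. Take samples to the plateau and measure one as the baseline. Give another fresh beads for 30 minutes. Also run an incubation at double the original dose. Accept the first plateau only if neither adds specific signal.

2. If either does, load repeatedly. As a starting recipe, suspend 10^6 cells and 16 µg of beads in 100 µL of PBS with 5% BSA. Hold at 4 °C for 30 minutes, mixing every 10 minutes.

3. Pellet, resuspend and incubate again with 48 µg of beads. Use 16 µg for every round after that, with a separate tube to measure at each stage. Three rounds can be enough, but include an extra round and a higher dose.

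4. Dilute each finished tube to 10 mL and wash twice at 300 × g for 10 minutes. Assay iron against standards containing 1–9 µg of beads and two million blood mononuclear cells.

5. Put antigen-negative cells through every step and subtract their signal. Accumulating background and pelleted aggregates could otherwise pass for further binding.

It is not established that repetition beats a single incubation with the same total beads and time. Treat your fitted limit as the load from one incubation, and report capacity only where added beads stop increasing the corrected signal.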